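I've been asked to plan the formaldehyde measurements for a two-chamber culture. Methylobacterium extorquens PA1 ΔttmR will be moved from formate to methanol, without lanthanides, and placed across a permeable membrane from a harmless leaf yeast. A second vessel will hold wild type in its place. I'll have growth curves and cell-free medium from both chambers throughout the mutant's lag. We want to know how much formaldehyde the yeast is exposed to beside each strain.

Do I need to break open any bacteria for this? I would if I were trying to explain the lag. Under these conditions ΔttmR reaches several times the wild-type formaldehyde level in the medium while staying viable and normal inside. A claim that it was poisoning itself would therefore need lysates and viability measurements, with wild type for comparison.

But the question here is the yeast's exposure. The yeast meets whatever is dissolved around it, however much the bacteria retain and whatever makes them release it. Supernatant measures exactly that.

I'll sample both chambers at inoculation and at intervals through the lag, then spin out the cells. I'll mix 50 µL of each supernatant with 50 µL of 34 mM Purpald, wait 20 minutes, add 33 mM periodate and read at 550 nm against standards prepared in the same medium. Every run will start from formate without lanthanides, since lanthanum or methanol acclimation removes the clear excess release. I'll report the yeast chamber's supernatant concentration over time as the exposure for each pairing.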